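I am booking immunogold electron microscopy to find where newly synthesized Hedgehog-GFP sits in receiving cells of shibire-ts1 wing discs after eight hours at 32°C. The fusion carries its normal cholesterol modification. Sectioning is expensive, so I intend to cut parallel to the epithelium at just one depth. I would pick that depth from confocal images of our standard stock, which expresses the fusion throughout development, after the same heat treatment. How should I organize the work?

Choose the depths from discs that contain only newly made fusion. Your standard stock will show a variable buildup on basal membranes, plus more apical puncta, and that basal layer makes a tempting target. It perhaps represents protein that was already present or was overexpressed. When expression starts with the block, Hedgehog-GFP still reaches receiving cells, but mostly as puncta, with no basal buildup visible by fluorescence. Basal sections alone would leave out the puncta above them.

1. Combine Gal80ts-controlled Hedgehog-GFP with shibire-ts1. Express wild-type Dynamin in the producing cells to preserve their endocytosis, along with a fluorescent marker that identifies them.

2. Raise the larvae at 18°C, then transfer them to 32°C for eight hours. This one shift starts both expression and the block, so there is no earlier tagged gradient.

3. Prepare uninduced discs to assess leaky expression and background labeling. Prepare induced discs with normal Dynamin as the unblocked control.

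4. Give several standard-stock larvae the same eight-hour block. Fix all the discs promptly, since the block reverses on cooling.

5. Before embedding, collect confocal stacks through the entire epithelium at about 0.5 µm intervals. Use identical settings for several discs from each expression scheme, and compare their basal membrane signal.

6. Map the puncta outside the marked source in the induced discs. Expect them at both apical and basolateral levels. They can seem more plentiful apically by eye, but I would want counts before letting that steer the knife.

7. Embed induced discs and their controls, recording the orientation of the source boundary so that you can find the receiving cells again.

Ask the facility to cut perpendicular to the epithelium, so that your sections sample the whole height of the receiving cells, and send the induced discs and their controls first.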